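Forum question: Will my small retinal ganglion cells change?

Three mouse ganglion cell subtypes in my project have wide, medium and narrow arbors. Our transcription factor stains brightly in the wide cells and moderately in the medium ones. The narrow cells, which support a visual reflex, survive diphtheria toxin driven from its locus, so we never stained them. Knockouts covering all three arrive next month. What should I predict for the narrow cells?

Best answer: The usual prediction is no change, but that confuses survival with absence of expression. Cells can make too little toxin to die and still rely on the factor.

Run fluorescent in situ hybridization on backlabeled control cells, subtract background from each mean intensity, and check against knockouts. If transcript is present, predict even narrower arbors, since size follows expression across your subtypes. Expect a weakened reflex too, and measure its strength. Precedent is limited to one factor, so let a pilot tell you how big the changes are.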